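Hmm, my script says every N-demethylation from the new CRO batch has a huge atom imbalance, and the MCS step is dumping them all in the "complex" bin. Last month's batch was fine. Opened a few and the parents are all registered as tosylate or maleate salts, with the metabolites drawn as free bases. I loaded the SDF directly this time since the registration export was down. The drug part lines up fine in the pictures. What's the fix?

Strip the counterions before the atom balance and MCS steps. Your script is counting tosylate or maleate as atoms lost in metabolism, and the registration export probably removed them for you.

1. Run parents and metabolites through RDKit's rdMolStandardize, using Cleanup, FragmentParent and then Uncharger. Keep the original structures and IDs.
2. Check the retained fragments, since keeping the largest can pick the counterion for a very small drug. Use SaltRemover with an explicit salt list for those.
3. Rerun the batch. Each single N-demethylation should show a net loss of CH2, or 14.016 Da. For any stragglers, compare charges, tautomers and explicit hydrogens.

Put this cleanup in the loader so both input routes get it, and have it flag any record that still contains multiple fragments.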